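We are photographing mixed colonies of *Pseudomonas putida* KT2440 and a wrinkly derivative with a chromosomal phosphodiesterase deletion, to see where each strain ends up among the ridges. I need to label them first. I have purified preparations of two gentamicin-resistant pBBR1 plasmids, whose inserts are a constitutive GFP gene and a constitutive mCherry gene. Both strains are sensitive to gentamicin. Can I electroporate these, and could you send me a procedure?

Wash the salt out of your cells thoroughly, because leftover medium causes arcing and ruins the transformation. With that done, electroporation is a good choice.

Delivery becomes a concern when a pBBR1 plasmid carries the diguanylate cyclase gene rup4959. One laboratory reported that electroporation rearranged such constructs, which could give falsely smooth colonies, so those are moved by triparental mating. Your inserts encode only fluorescent proteins, and your wrinkling comes from a chromosomal deletion. There is no plasmid-borne cyclase to lose, so proceed normally.

1. Grow each strain overnight in LB at 30°C with shaking. Disperse clumps in the wrinkly culture by pipetting.
2. Pellet about 6 mL per transformation. Wash the cells twice in 4 mL of sterile 300 mM sucrose at room temperature, removing all the supernatant each time, and resuspend in 100 µL of the same solution.
3. Add about 50 ng of plasmid in no more than a few microliters of water. Prepare one extra aliquot of each strain without DNA.
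4. Transfer to a cuvette with a 2 mm gap and pulse at 2.5 kV, 25 µF and 200 Ω. Expect a time constant near 5 ms. If it arcs, repeat with fresh cells and an extra wash.
5. Immediately add 1 mL LB and shake at 30°C for one to two hours.
6. Spread dilutions on LB with 50 µg/mL gentamicin and incubate at 30°C for one to two days. The plates without DNA should stay empty.
7. Restreak a few transformants, confirm their fluorescence, and check that they resemble their unlabeled parent. Freeze stocks in glycerol.

Make both colors of each strain so that you can swap labels and see whether either protein affects the pattern. You can then mix the cultures, spot them on selective agar and begin imaging.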